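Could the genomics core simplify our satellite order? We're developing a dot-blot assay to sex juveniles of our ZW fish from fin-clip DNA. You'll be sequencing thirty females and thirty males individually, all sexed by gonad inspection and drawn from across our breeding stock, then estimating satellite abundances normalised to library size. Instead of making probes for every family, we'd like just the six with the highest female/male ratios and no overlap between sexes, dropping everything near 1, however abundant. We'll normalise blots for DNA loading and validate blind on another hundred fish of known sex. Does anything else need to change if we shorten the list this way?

In a ZW species, a satellite concentrated on the W gives a high female/male ratio, whereas a family near 1 contributes about equally in both sexes. Great abundance makes the latter brighter on a blot without making it more informative. Its only likely use would be as a loading reference, and loading normalisation is already planned.

Library preparation does more than make DNA readable, since amplification can underrepresent repeats of extreme base composition. That bias should act similarly on a given family in both sexes, so it is unlikely to create complete separation between thirty females and thirty males. Dividing by library size makes abundances relative, and a large W would slightly depress the female share of everything else, but this common factor would not reorder the ratios.

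Sampling could mislead if one lineage carried an autosomal expansion, or if a few fish dominated a pool. Individual sequencing across the breeding stock, together with the requirement for no overlap, addresses both possibilities. Gonad inspection also provides sex labels independent of the markers being selected.

Hybridisation introduces a different issue, because a probe can bind related repeats that sequence analysis counts separately, and the membrane adds some background. A high ratio might therefore shrink on the blot, or belong to a family too scarce to give a strong spot. These are risks for individual probes, but six candidates allow for some attrition, and restoring families near 1 would rescue none of them. Variation in fin-clip yield is covered by the loading correction, while inherited W-linked copy number should be present in juveniles long before their gonads mature.

Finally, choosing the best six from many families may flatter their apparent performance. The blind test on another hundred fish measures that performance independently, using the actual assay, and so also exposes weak signal or cross-hybridisation. The discarded probes serve no purpose that the remaining design depends on, and the order can be shortened to the six as proposed, with nothing else changed.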